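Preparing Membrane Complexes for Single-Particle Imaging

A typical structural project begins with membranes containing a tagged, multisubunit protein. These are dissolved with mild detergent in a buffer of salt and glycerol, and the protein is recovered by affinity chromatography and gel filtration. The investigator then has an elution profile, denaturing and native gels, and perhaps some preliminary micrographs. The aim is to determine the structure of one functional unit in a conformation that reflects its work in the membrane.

Extraction lets complexes meet in orientations that the bilayer forbids. The mitochondrial sorting and assembly machinery (SAM), for instance, forms inverted dimers through exposed barrel edges. Discarding these costs material, while retaining them confuses the interpretation of their open gates.

When artificial pairs occur, suppress them from the start. For SAM, include 200 mM arginine in the solubilization, affinity wash and elution buffers, checking the pH after addition. It can be omitted during gel filtration. Arginine probably weakens nonspecific contacts, although its mechanism is unproven.

For another target, heat purified protein with candidate additives from 20 to 95 °C at 1 °C per minute, with buffer and water controls, and monitor both unfolding and aggregation. Stability does not reveal copy number, so introduce each hit at extraction and compare treated and untreated preparations by blue-native PAGE, including the final concentrates. Adopt the lowest dose giving mostly single, complete complexes, which may be below the screening dose. Expect some pairs to persist. Samples that are already monomeric need no treatment, and it is unsuitable for preserving native oligomers.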